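When does a second result add little? In flies, RNA interference and cutting a gene in body cells can both leave adults immobile, although inherited null mutants move normally. Many insults sicken flies, so separate artifacts possibly converge.

In mouse tissue, antibodies against a long repeat protein and against its tag can both miss it, though denatured extracts contain it. Its folding may conceal it. Both pairs of tests have a common way to fail.

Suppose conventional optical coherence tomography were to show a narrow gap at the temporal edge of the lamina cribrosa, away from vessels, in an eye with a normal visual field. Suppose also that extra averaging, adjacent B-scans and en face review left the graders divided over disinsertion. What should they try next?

Each review depends on the same detection step, so further agreement could simply repeat its error. The views correspond to the paired fly methods or stains, and the graders lack a counterpart to the mutant or extract. Their scanner senses one polarization component. Birefringent sclera can therefore blacken an intact insertion in all views, inviting a false diagnosis.

They should rescan with polarization-diversity detection and reconstruct one dense volume twice. After finding the gap in the polarization-dependent version, they should examine the matching slice in the polarization-independent version, which sums the channel intensities. Filling identifies an artifact, and unshadowed persistence supports disinsertion. Without that equipment, the finding remains a suspected defect, with birefringence artifact not excluded.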